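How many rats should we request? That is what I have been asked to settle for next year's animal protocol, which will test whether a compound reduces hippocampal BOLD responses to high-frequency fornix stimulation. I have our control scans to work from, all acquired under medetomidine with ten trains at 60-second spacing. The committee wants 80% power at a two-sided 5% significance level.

The number depends on which variance I use. The overall control variance probably includes a gap between two states: about half of sessions show a sustained first hippocampal response, suggesting afterdischarges, and go on to give larger late responses. Using that variance would size a noisy comparison of mixtures.

I will first classify the controls by recovery after train one. Next I will average trains five to ten per rat, each as percent change from its preceding 12 seconds, and calculate the standard deviation s within each class.

To detect a difference d, I need roughly n = 16 × s² / d² rats per arm in that class. Dividing n by the class's expected frequency gives enrollment, so I should request about 2n per arm, plus a margin for uneven splits and losses. The one-half figure has thin support, and I will check it against our scans.

The protocol will specify blinded classification and within-class testing. It will also promise class counts and an all-rat analysis, in case the compound changes afterdischarge probability.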